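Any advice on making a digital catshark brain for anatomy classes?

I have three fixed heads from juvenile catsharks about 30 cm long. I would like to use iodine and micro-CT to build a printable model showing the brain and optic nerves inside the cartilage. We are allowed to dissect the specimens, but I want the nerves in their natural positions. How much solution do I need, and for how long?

Begin with 300 mL per head for ten days, swapping it every second day. Use 1% iodine and 2% potassium iodide (w/v) in water, stirred at room temperature. Those timings assume aldehyde perfusion, so scan at each swap until even the slowest region stands out cleanly.

Before any of that, though, get the two lenses out. They soak up iodine and become so opaque that beam hardening can leave a dark stripe between the eyes and streaks nearby. Your software could then mistake real brain for empty space. Nobody should quote you a size for this error, as the evidence is slim, so look through the slices near the eyes yourself.

Keep the head damp, cut a small opening at the border of cornea and sclera, free the lens from its ligament and muscle, and raise it gently. Don't remove or pull on the eye cup, since leaving it keeps your optic nerves where they belong. There is no need to cut into the braincase either.

Tell your class that unbuffered iodine shrinks the brain, by something like a sixth in width.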